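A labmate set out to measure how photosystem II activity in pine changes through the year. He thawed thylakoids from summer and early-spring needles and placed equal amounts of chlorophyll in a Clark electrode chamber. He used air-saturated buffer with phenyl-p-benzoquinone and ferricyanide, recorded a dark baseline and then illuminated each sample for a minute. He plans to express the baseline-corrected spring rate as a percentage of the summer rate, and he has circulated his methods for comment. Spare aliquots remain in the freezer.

That percentage would overstate the seasonal loss, and he should remeasure the spare aliquots without oxygen in the buffer. Illuminated pine thylakoids consume oxygen even when both acceptors are present. This can bend a summer trace downward within the minute, and after cold acclimation it can turn the whole trace negative although photosystem II is still working. His baseline misses the uptake because light drives it. The error also differs between seasons, so it does not cancel in a ratio.

Every sample should go through the same sequence.

1. Load the calibrated chamber with 0.5 mL of buffer at 10–12 °C, made of 50 mM HEPES-KOH (pH 7.5), 100 mM sorbitol and 5 mM MgCl₂. Include 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. No uncoupler is required after freezing and thawing.
2. With the chamber closed, bubble in nitrogen by needle until no oxygen registers.
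3. Introduce 50 µg of chlorophyll in the dark, and go on bubbling until the signal is back at zero, which takes around 8–10 seconds. Skipping this leaves the sample's own oxygen available for uptake.
4. Cut the gas, seal free of bubbles and start 60 seconds of illumination without delay.
5. Select an early straight segment, since accumulating oxygen lets uptake resume. Multiply its drift-corrected slope (nmol/mL/min) by volume (mL) and by 60, and divide by chlorophyll (µg), to obtain µmol O₂ per mg chlorophyll per hour.
6. Report this rate and the 60-second yield as net values, and calculate the seasonal percentage from them.

The evidence behind purging is limited to a little work on Scots pine, so he should run matched aliquots in air alongside. Lower or reversed traces in air indicate interference. He should not expect DCMU to give a flat blank there, because uptake can continue after water oxidation stops.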